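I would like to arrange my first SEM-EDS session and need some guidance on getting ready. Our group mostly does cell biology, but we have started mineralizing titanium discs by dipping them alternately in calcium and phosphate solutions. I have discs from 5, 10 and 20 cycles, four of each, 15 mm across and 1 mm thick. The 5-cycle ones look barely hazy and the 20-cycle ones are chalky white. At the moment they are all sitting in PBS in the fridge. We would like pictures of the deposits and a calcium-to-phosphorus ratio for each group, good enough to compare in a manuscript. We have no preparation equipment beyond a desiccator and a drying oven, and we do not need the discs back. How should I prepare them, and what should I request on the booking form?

Take the discs out of PBS today, because the deposits can keep changing while wet. Dip each in three changes of deionized water, about ten seconds each, since dried PBS leaves salt crystals and extra phosphorus. Finish with ethanol, drain from the edge, and dry face up in the desiccator for 48 hours. No fixation is needed. Label the backs and include an untreated disc if you have one.

On the form, write: "Calcium phosphate on titanium, 12 dry discs, 15 × 1 mm, expendable. Please mount and carbon coat. Operator assistance requested for imaging and EDS Ca/P in atomic percent." Specify carbon because gold and platinum interfere with the phosphorus peak. Allow about a day.

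Request images at about 5 kV at 500×, 5,000× and 20,000×. For EDS, ask for five areas per disc at 10 to 12 kV, identical settings throughout, a hydroxyapatite reference and the raw spectra. Average each disc, then report mean and standard deviation with n = 4, noting the PBS storage time.

The 5-cycle discs will show mostly titanium and may give unreliable ratios, while roughness can skew the chalky ones. If small differences matter, image one disc per group and have the other three dissolved in dilute nitric acid to strip their deposits for ICP-OES.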